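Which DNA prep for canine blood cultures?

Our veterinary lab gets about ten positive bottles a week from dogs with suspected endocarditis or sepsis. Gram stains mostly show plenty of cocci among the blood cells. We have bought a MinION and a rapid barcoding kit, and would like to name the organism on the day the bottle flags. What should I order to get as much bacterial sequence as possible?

Ordering a host-depletion kit because the broth looks bloody could leave you with less bacterial sequence. Such preparations can yield dirty DNA that kills pores quickly, probably through contaminant carryover.

There is also little to win, since growth in the bottle usually makes bacteria the main source of DNA. The best possible gain is 1/(1−h), with h being the host share of bases. At the 30–40% typical of human cultures, that is around 1.6 times the data.

Buy an extraction kit with inhibitor removal, such as QIAamp BiOstic Bacteremia, and give it 1–1.5 mL of broth with no preliminary spin, lysis or wash. Quantify by fluorometry and read both absorbance ratios. If A260/230 falls under 2.2 or A260/280 under 1.8, clean with 1.8× AMPure XP and read them again. Barcode 200 ng of each passing extract, then discard reads that map to the dog genome.

This advice rests on limited experience with human bottles, so measure the canine fraction in your first few. Reconsider depletion only if dog DNA limits coverage.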